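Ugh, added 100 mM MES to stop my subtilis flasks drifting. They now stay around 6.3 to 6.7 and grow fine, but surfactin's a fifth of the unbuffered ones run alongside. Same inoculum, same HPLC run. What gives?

My best bet is the MES itself. At 100 mM it can suppress lipopeptide production in B. subtilis while growth looks normal, so try MOPS instead. This may not hold for every strain, and the cause could be an impurity in the buffer, so compare the two at the same pH.

The drift may also have been helping you. If your unbuffered flasks climb to pH 7.5 or above, as they often do on amino acids or peptone, MES may be holding them somewhere less favourable, since expression of the surfactin operon is sensitive to pH.

The next possibility is that you're recovering less, particularly if you assay only supernatant. Surfactin stays dissolved more readily in slightly alkaline broth. Outright acid precipitation mostly happens below about pH 6, but at your pH some may leave with the cells or with calcium and magnesium solids. Less likely, the sodium added when titrating the MES is affecting production.

You can check recovery today if you have broth left. Split a well mixed sample from each condition three ways. Process one as usual, bring one to pH 8 for half an hour before spinning, and extract the third, cells included, with three or four volumes of methanol. If either treatment closes the gap after correcting for dilution, keep the MES and change your preparation.

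Otherwise, run triplicates of unbuffered medium, 100 mM MES at pH 6.6, and 100 mM MOPS at both 6.6 and 7.3. A low yield only in MES would implicate that buffer, provided the pH curves from 6.6 are similar. Low yields in both buffers at 6.6, with recovery at 7.3, would mean pH is responsible. If all the buffered flasks are low, try 50 mM, alongside an unbuffered control with matching sodium added as NaCl. Measure pH and surfactin at 24, 48 and 72 hours, and later if titres are still rising, since buffering may also have moved the production peak.

For routine work, I'd move to filter sterilised 100 mM MOPS (20.9 g/L free acid) at whichever pH does better, accepting a little more drift. If the unbuffered flasks still win and give consistent titres, it's perfectly reasonable to let them drift.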